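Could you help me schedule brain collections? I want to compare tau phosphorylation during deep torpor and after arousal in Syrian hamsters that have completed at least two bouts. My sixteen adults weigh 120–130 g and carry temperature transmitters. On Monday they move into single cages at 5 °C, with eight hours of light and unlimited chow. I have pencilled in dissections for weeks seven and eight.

On unlimited chow, you may have nothing torpid to collect, because onset takes about three months. Scarcity brings it forward. With explicit approval and agreed rescue limits, feed normally through day 20, keeping weights at 115–135 g. Then clear hoards and give 10 g, 5 g and thereafter 3 g daily, with water always available. Expect torpor near day 31, check breathing daily, and time dissections from each animal's recorded spontaneous arousals. Pilot the food, since the appropriate type is uncertain. Include equally rationed controls, and if underfeeding would still confound your tau measurements, wait for unrestricted onset.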